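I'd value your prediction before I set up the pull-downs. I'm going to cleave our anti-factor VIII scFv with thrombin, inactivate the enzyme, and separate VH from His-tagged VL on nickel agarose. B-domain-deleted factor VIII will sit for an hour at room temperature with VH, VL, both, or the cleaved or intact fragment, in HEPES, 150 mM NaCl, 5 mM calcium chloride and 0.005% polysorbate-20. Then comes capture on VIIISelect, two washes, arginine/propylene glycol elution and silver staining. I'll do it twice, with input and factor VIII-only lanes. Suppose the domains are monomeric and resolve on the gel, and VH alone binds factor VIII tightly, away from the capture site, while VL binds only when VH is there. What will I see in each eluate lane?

Silver will show any protein released from the beads, so I would first ask whether your domains could get there without factor VIII. An isolated VH has an exposed hydrophobic face and could stick to resin. However, your domains are monomeric, and salt, polysorbate and two washes should keep that background faint compared with tight binding. The VL-only incubation checks general carryover, although only a lane without factor VIII would formally exclude VH sticking.

The VIIISelect ligand is itself a small antibody domain, so leached ligand could run near VH or VL. It is covalently attached, making substantial leakage unlikely, and your factor VIII-only lane would reveal it.

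Each bound domain will also carry only about a thirteenth of the mass of factor VIII. Roughly half a microgram of recovered, saturated factor VIII would bring 40 ng of each, which is comfortably visible with silver.

You should see factor VIII heavy and light chains, near 90 and 80 kDa, in every eluate, perhaps with some single chain near 170 kDa. The factor VIII-only lane will contain just those. The VH lane will add one band at roughly 12 to 15 kDa, while the VL lane will look like factor VIII alone. VH plus VL will give both small bands, as will the cleaved fragment. The intact fragment will give one added band at roughly 27 to 30 kDa. Expect the small bands to be fainter than factor VIII and not necessarily equal, since silver staining varies between proteins and some VL may wash off.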